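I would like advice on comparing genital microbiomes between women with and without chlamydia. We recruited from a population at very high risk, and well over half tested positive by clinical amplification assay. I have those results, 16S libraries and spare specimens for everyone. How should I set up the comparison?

Look for chlamydial reads in your test-negative women before fixing the groups. At your prevalence, something like one negative in ten could be infected, because even an excellent assay misses organisms its swab never collected. Its lower detection limit is therefore no reason to discard reads.

Retest those women by replicate, chlamydia-specific qPCR on separately extracted specimens. Expect most to confirm, but evidence is limited, so check background using blanks and women negative by both methods. Reclassify confirmed women as infected, keep diagnostic positives positive, and also analyze under the original labels.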